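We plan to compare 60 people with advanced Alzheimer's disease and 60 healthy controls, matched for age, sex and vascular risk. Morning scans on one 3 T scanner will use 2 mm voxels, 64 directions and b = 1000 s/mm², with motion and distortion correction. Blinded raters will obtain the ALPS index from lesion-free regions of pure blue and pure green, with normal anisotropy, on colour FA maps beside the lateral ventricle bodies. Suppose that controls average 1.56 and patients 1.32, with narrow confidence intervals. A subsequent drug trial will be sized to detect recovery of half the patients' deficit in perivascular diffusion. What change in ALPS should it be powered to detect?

We can write down the tempting answer at once: the gap is 0.24, and half is 0.12. But that equals half the perivascular deficit only if the whole gap is perivascular, so we need to see what else separates the groups.

Matching handles age, sex and vascular risk, while the common scanner, morning sessions, corrections and blinding make a large procedural bias unlikely. Lesion-free regions exclude obvious damage. That leaves the tissue itself. ALPS divides left–right diffusivity by diffusivity along the other axis perpendicular to each tract. It isolates perivascular diffusion only if the white matter would otherwise be symmetric about its main fibre direction, or equally asymmetric in both groups.

Do pure colours and normal anisotropy ensure that? Colour tells us where the principal eigenvector points, and FA can remain normal while the second and third eigenvalues move closer together. Yet ALPS is essentially the ratio of those two. Minor crossing fibres, fanning and undulation all affect it, and advanced Alzheimer's disease brings axonal loss and ventricular expansion that can alter this geometry in normal-looking tissue.

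Let's check the scale, guessing that perivascular fluid occupies about 1% of these voxels. At b = 1000 s/mm², switching that fraction from tissue-like diffusion to complete signal loss changes apparent diffusivity by about 0.01 × 10⁻³ mm²/s. With a denominator near 0.4 × 10⁻³, ALPS moves by roughly 0.025. Even several times that fluid fraction would struggle to explain 0.24. Narrow confidence intervals establish the gap, but say nothing about its source.

A drug could therefore restore half the perivascular deficit and move ALPS by far less than 0.12, leaving a trial sized on that figure seriously underpowered. These data do not identify the right target. Before sizing the trial, we should estimate the perivascular component separately, using multi-shell measurements that account for fibre geometry and free fluid.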